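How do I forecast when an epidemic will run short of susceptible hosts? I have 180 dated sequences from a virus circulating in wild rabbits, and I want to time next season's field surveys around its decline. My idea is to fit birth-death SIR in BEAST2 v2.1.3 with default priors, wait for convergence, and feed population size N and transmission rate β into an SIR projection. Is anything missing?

Your forecast depends on two vulnerable inputs. In idealized simulations, that setup converges while inflating N about fivefold and typically shrinking β about tenfold. Results aren't uniform across labs, so try your settings on simulated alignments with known values.

Estimate both by approximate Bayesian computation with a tree-shape kernel, which favors parameters whose simulated trees resemble your time-scaled tree. It recovers them much better in simulation, though neither method's accuracy on field data is established. Keep BEAST2's removal and sampling rates, and project the decline across the kernel method's sampled N and β pairs.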